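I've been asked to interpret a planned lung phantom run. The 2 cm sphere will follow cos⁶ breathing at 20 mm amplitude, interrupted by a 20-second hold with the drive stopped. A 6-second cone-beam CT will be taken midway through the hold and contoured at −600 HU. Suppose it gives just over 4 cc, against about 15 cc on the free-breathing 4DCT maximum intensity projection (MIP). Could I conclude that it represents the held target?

A compact contour from a quick scan makes me think of undersampling, in which positions crossed rapidly leave too little signal to outline. During cos⁶ breathing, this sphere matches the MIP up to 10 mm amplitude, then abruptly falls to about 1.2 times its static volume from 15 mm, or 40% of the MIP and less.

But that requires movement while projections are being collected. My drive is stopped throughout, so every view sees the sphere in the same place and there is no path to lose.

I can accept the contour as the held target. I'll compare it with the static 4.2 cc and report its position relative to the phantom body.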